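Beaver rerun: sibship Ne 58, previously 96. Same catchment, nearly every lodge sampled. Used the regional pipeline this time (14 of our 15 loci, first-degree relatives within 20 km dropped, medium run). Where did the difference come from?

The 20 km relative filter is the likeliest source. Dropping relatives might be expected to raise sibship Ne, but in a nearly complete sample of family groups, thinning well beyond one territory can lower it substantially. Beaver territories usually span a few kilometres of bank at most, so your filter probably removes settled breeders in neighbouring lodges as well as kits. With few loci, the smaller sample may also pull the estimate down. The mechanism is uncertain and may differ in beavers, so compare the two lists of retained animals first. Then rerun with no filter and at about one, two and five territory lengths, alongside random subsamples of equal size to check for a sample size effect.

Next I would look for different COLONY defaults in the regional pipeline. Allowing polygamy can create spurious half sibships with this few loci and lower Ne, whereas monogamy is a reasonable starting point for beavers. Compare the sibship prior, error rates and candidate parents too, and check that both figures use the same random or nonrandom mating estimate.

The missing locus and medium run probably contribute less, unless that locus was especially informative or the search has not converged. Three seeds will test convergence, and you should move to a long run if they disagree.

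To pin it down, reproduce 96 from the old input and settings, then change the filter, model settings, locus panel and run length one at a time. If the rerun also used new samples, put the old genotypes through the regional pipeline first. A result near 58 would point to the method.

I would base the catchment estimate on thinning relatives only within about one territory. Alternatively, one unpruned cohort of young with adults as candidate parents gives the effective number of breeders. Check against a demographic Ne if you have lifetime breeding records, or more roughly against your count of breeding pairs. Report the pipeline figure separately for regional comparison, with confidence intervals, and don't describe this as a decline unless it persists under identical methods.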